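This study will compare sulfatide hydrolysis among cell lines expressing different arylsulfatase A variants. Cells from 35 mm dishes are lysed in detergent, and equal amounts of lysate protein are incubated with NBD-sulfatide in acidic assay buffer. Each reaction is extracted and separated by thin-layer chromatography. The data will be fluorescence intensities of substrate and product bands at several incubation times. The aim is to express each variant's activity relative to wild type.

Product fluorescence reflects turnover only to the extent that substrate reaches the enzyme and product reaches the extract. In living cultures, anionic sulfatide enters inefficiently from albumin and its labeled products are largely exported, which justifies loading with FuGENE HD and analyzing the chase medium. Here the cells are lysed before substrate is added. There is no plasma membrane to cross, and all products remain in the tube, so the conventional lysate analysis will be used.

Bands will be identified against NBD-labeled sulfatide, galactosylceramide and fatty acid standards and corrected for local background. Fractional conversion will be calculated as product fluorescence divided by total lane fluorescence, less the value for a blank without lysate. Multiplying by the substrate supplied, then dividing by time and protein, will give activity in nmol per hour per milligram.

Only time points in the linear range will be used. Enzyme-deficient lysate will define background hydrolysis, and fatty acid alone will not count as evidence of arylsulfatase A. Each variant will be reported as a percentage of wild type, with variation across independent lysates.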